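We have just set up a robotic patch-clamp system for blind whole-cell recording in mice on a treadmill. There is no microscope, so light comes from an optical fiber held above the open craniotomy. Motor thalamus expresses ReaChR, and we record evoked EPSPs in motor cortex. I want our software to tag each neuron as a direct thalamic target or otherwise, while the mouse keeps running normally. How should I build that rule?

Have the software use onset latency, with a threshold learned from separate sessions in which you apply tetrodotoxin (TTX) alone.

You may be tempted to include 4-aminopyridine (4-AP), because in slices TTX silences evoked release until 4-AP restores it. In the living brain, strong light drives direct release despite TTX, while relayed responses drop out. You can spare your mice the convulsant.

First, adjust the fiber to give about 20 mW at the cortex over a spot about 400 µm across. Measure this, because weak light can delay direct EPSPs until they resemble indirect ones. Program single 2 ms pulses and short trains, and save each cell's baseline amplitude and latency.

Next, cover the surface with 1 mM TTX. That really is millimolar, about a thousand times the bath dose. The minimum has not been established, and less might let deep neurons keep relaying. Have the robot inject current until spikes no longer occur, then replay the light sequence. Tag persisting responses as "connected" and lost ones as "no detectable direct input", since weak contacts could escape you.

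Finish some recordings with topical 20 mM NBQX and 30 mM AP5, which should eliminate the surviving response if it is synaptic. Also section the brains to look for ReaChR-expressing cortical somata, which could pass for thalamic input.

When you have about 15 cells, plot their pre-drug latencies by tag and select the best dividing value. Direct responses should start within about 5 ms. The software can then tag drug-free cells during running, as long as power and fiber geometry stay fixed. If the distributions overlap much, you will need to stay with TTX.

The supporting evidence is modest, so check that your rig recovers a known connectivity pattern. Recalibrate for another pathway, deeper cells, lower expression or less light. Should a known direct input vanish in TTX, inspect the fiber output and expression first, and consider 4-AP only afterward.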